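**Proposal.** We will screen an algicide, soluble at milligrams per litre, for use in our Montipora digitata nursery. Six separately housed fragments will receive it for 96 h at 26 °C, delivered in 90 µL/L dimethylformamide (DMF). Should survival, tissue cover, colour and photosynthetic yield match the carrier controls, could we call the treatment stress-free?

**Review.** The claim would rest on responses failing to appear. Measures that demand something extra miss whatever lacks that extra. Injured rats able to balance on a rotating rod still score zero if they won't try, since the task needs willingness too. Here, stress counts only if it also produces damage, so you could approve a bath that distresses the stock.

Your carrier is a known example. Below the customary 100 µL/L, DMF can make this coral expel its digestive filaments, although your four measures stay unmoved at fifteenfold that level. Please dose from solvent-free saturated seawater, stirred with excess algicide for 48 h and settled for an hour. If DMF must stay, aim for 6 µL/L or less, which is not proven safe, and add seawater controls. With or without DMF, score filament ejection and deep polyp retraction in every group, and claim only no detectable effect on the signs scored.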